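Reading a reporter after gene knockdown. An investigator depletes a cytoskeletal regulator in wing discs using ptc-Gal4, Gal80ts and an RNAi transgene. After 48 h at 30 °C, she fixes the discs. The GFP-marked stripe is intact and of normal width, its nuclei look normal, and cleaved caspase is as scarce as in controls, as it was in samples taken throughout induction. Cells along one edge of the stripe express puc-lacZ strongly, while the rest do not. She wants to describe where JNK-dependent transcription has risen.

The usual approach is to induce at length, fix once and call the labeled cells the responders, and its flaw is that cells far into apoptosis lose the reporter. After a long hid pulse and recovery, this can make a shared response look exclusive to survivors. Ablation experiments therefore start with roughly 6 h of induction, followed by 6 h of recovery to let the reporter appear.

In this example, however, caspase staining stayed at background and the stripe is whole. There is no dying population whose signal could have disappeared. Two days of induction also comfortably exceeds the reporter's delay of several hours. A brief pulse would offer no advantage and might leave the knockdown incomplete.

The investigator should use the discs she has. She measures nuclear β-galactosidase across the GFP stripe, compares it with identically shifted controls lacking the RNAi, and treats each larva as a replicate. If the edge exceeds the control level and the remainder does not, she can report that reporter induction at 48 h is confined to that edge.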